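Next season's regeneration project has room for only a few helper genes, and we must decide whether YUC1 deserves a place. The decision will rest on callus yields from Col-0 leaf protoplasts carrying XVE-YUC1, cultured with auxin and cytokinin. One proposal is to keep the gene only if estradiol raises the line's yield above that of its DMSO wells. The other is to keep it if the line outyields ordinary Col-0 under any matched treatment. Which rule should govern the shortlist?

Each callus yield arises from the ordinary capacity of the protoplasts, any change that the line carries without inducer, and any further change on adding estradiol. Write the wild-type vehicle yield as B, the line's uninduced gain as G, the effect of estradiol on wild type as E, and the line's additional response to induction as I. The four yields are then as follows.

| Genotype | Vehicle | Estradiol |
|---|---|---|
| Col-0 | B | B + E |
| XVE-YUC1 | B + G | B + G + E + I |

The first rule subtracts along the bottom row and obtains E + I. The gain G cancels, however large it is. The second rule subtracts within columns and obtains G without inducer and G + I with it. These are the benefits that matter for the shortlist.

For these protoplasts, G is positive. The line also beats wild type at 0.1 µM estradiol, but not at 1 or 5 µM. At a high dose, the first rule could therefore label YUC1 inhibitory, and you would discard a useful candidate.

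Apply the second rule in this way.

1. Plate both genotypes at equal density, using several independent preparations.
2. Run each untreated, with vehicle, and with 0.1, 1 and 5 µM estradiol, with 0.1% DMSO in every treated well.
3. Include induction on day 4 as well as at plating. The later, shorter exposure promotes callus more.
4. On day 14, calculate calli per protoplast plated and subtract the matching Col-0 value for each treatment, including zero estradiol.

G probably comes from leaky YUC1 expression, although another difference between the lines could produce it, so put a transgene-specific transcript assay and an independent line first in the follow-up work. Shortlist YUC1 if the line reproducibly beats matched Col-0, even if it needs no estradiol to do so.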